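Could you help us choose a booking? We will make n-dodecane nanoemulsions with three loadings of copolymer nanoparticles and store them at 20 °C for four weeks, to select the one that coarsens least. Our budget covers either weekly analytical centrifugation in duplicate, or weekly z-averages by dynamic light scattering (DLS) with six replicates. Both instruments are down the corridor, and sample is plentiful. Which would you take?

The important difference is that one method sorts a population before measuring it, whereas the other pools everything into a single value. Pooling can make unlike distributions look alike, and extra replicates cannot recover the information that was discarded.

In your comparison, all three loadings could return tight, nearly constant z-averages while ageing quite differently. You might declare a tie, or favour the highest loading for its small droplets. Yet higher loadings tend to coarsen faster in this system, and can develop two distinct droplet populations. Why the z-average can fail to register this has not been worked out.

Take the centrifuge, because a static z-average does not mean a static emulsion, and your ranking should rest on complete distributions. Measure each formulation fresh and then weekly. Reasonable starting conditions are 1% v/v droplets in 2 mm cells, with the speed stepped from 500 to 4000 rpm. Using 0.75 g/cm³ for droplet density neglects the particle shell, so compare each formulation with its own starting point.

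Lay the volume-weighted cumulative curves over one another and track both mean and standard deviation, since width may be the more sensitive sign of ageing. Select the loading with the least broadening and growth and no new coarse population, provided that its advantage exceeds the disagreement between duplicates.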